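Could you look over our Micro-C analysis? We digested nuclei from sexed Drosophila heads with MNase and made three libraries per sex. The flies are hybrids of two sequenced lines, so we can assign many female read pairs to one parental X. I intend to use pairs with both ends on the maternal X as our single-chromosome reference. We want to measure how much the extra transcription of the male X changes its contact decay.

Your maternal X was lying against the paternal X when you fixed it. Phasing removes the partner's reads but leaves its influence on folding, whichever enzyme cuts the DNA. Subtraction predicts a steeper curve, whereas simulations that let an unpaired chain refold predict a shallower one, probably through greater flexibility. Your reference could therefore credit transcription with an effect of lost pairing.

First, measure the difference using unphased reads. Bin at 25 kb, subsample raw cis counts to matching coverage, and balance chromosomes individually without the first two diagonals. Fit log P = a + b log s to the median at each distance, using 50–375 kb if that stretch is straight. Compare the X-minus-autosome slope between sexes and against differences among autosomal arms. Repeat for every library and another normalization.

Next, build the reference you actually need, which is an X with female chromatin states and no partner.

1. Represent each copy as a self-avoiding, semiflexible polymer with one state-labelled bead per 10 kb. Begin with 105 nm beads, a rigidity of 1.5 kT, a like-state contact energy of −0.1 kT and a density of 0.009 bp/nm³.
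2. Run the copies side by side, tethering about 100% of active, 75% of Polycomb and 50% of remaining beads.
3. Run them afresh from separate positions without tethers, altering nothing else. This step matters most, because the chains must be free to refold.
4. Collect a few hundred trajectories, score contacts within 160 nm, and calculate the unpaired slope minus the paired slope.

Finally, separate measured and modelled curves by state. Unpairing should move all states similarly, while active chromatin decays slowly even when paired. Flattening in inactive regions thus fits lost pairing, and extra flattening in active regions is your candidate transcription effect.

Treat that division as approximate, since it depends on a single model in which flexibility is inferred. Vary the contact radius too, as Micro-C may capture a different range of distances.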